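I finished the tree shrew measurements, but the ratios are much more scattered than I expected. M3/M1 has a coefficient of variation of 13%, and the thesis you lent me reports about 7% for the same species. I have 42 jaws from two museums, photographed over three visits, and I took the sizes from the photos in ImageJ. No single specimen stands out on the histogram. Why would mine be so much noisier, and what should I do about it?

My first bet is that you and the thesis are measuring size differently. If you used areas and it used lengths, that could explain nearly everything, because area has up to about twice the CV of length when the dimensions vary together. Check its methods and recalculate your ratio the same way. If you get about 7%, nothing is wrong.

If the definitions match, plot the ratio by visit, museum and locality, since overlapping groups can hide in a smooth histogram. Then consider these causes in order:

- Jaw orientation may have varied. Tilt affects M1 and M3 differently because their crowns aren't quite in the same plane. Look for a shifted or noisier visit, and for differences in how much of the side of the crown shows. Rephotograph affected jaws with the occlusal surface level and centred.
- The edges of M3 may be hard to place. It is small, so shadows or a few pixels matter more. If M3 is unusually variable while M1 matches the thesis, remeasure at higher zoom with a fixed rule, setting aside heavily worn or incompletely erupted teeth.
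- Your sample may be more diverse. Two museums can easily hold several populations, while the thesis may have used one. If the CV drops within localities, keep the variation and include locality in the analysis.

Scale calibration cancels out of the ratio when both teeth are in one photo, so only chase that if you photographed them separately.

To separate these causes, remeasure ten jaws blind from the existing photos, covering all three visits, then reposition and rephotograph a few if you can. Disagreement on the same photo points to tracing, while extra disagreement between photos points to positioning. Error would need to be about 11% to turn 7% into 13%, so 2 or 3% won't explain it. If both checks are that good and the visits agree, report your CV alongside the repeat error.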